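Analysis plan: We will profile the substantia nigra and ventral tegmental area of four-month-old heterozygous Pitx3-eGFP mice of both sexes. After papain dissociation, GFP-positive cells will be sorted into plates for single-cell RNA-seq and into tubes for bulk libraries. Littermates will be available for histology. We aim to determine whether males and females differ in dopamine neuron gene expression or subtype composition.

The natural first analysis would average all GFP-positive cells and treat cluster sizes as abundances. However, cells low in Slc6a3 (Dat) can constitute over half of sequenced cells from this preparation, against an estimated tenth in tissue. Roughly half of the sorted Dat-low cells lack dopamine markers, so an unfiltered pool could be about a quarter non-dopaminergic.

Our target will be all Th-expressing subtypes, including Dat-low ones. We will classify clusters by Slc6a3, Nxph4, Gad2 and Th, and pool only Th-expressing clusters within each mouse. This is workable, although it has not been shown to outperform alternatives and leaves proportions uncorrected.

Composition will come from littermate tissue, using in situ sequencing of subtype markers on 10 μm sections at four coronal midbrain levels. We will report the numbers of discarded and unclassified cells.

Before making bulk libraries, we will stain a sorted aliquot and littermate sections identically for Th and Slc6a3 mRNA. Every cell containing GFP protein will be scored, even if both transcripts are absent. If Th-negative sorted cells are rare, we will pool and report purity. Otherwise, we will try requiring both GFP and a Dat-Cre-driven red reporter. This sort is not established and narrows the target to Dat-high neurons, so we will verify its purity and describe it accordingly.

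The cause of the gap between sort and tissue is unsettled. Long-projecting Dat-high neurons probably survive isolation poorly, but in situ sequencing may also undercount Dat-low cells when markers and faint cells are filtered out. A much larger Dat-low share in our stained aliquot than in sections would implicate isolation, without separating fragility from dissection, gating or transcript loss. Similar shares would point to assay differences, and we would then prefer these direct counts.

Neither explanation changes the core plan, because TH-negative, GFP-positive cells also exist in intact midbrain. We will compare expression in cells of confirmed identity and compare composition in tissue.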